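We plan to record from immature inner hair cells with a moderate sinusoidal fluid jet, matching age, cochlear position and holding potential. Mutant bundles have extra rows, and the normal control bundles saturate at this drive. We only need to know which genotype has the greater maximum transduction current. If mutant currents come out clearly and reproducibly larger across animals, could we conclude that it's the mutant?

You are comparing ceilings when one may be out of safe reach. A structure that responds unevenly, and fails under heavier loading, tends to give less than its full output. Extra-row bundles probably have understimulated rows, and stronger sinusoids can split them. Estimating what is missed takes an excitatory step between two safe bursts, and the ratio of their responses.

That shortfall may well occur in your mutants, but it can only lower their readings. To reverse your conclusion, the controls would need unmeasured current, and they are saturated. If a lower bound for the mutant already exceeds the control maximum, its true maximum does too.

So yes, that result would answer your question. Use the sinusoid as planned, and report that the mutant's maximum current is larger.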